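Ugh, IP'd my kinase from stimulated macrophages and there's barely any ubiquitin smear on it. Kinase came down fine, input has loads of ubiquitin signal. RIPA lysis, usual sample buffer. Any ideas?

My bet is that deubiquitinases stripped the kinase during lysis and IP. RIPA and standard protease inhibitors don't reliably stop them, and the input can still show plenty of bulk ubiquitin. In order, I'd try these:

1. Add fresh 20 mM N-ethylmaleimide and 5 mM EDTA to the lysis buffer and washes, omit DTT, and keep the IP cold and around two hours. Comparing lysis with and without the inhibitors tests this directly.

2. You may have missed the peak, so try 0, 5, 15, 30 and 60 minutes, with a phospho-blot to confirm stimulation. If the kinase gets degraded, pretreat with 10 µM MG132 for 30 to 60 minutes.

3. The smear may be getting lost at the gel. Use a gradient gel and longer wet transfer, and elute in SDS or LDS buffer at room temperature, since boiling can aggregate large conjugates and cleave ester-linked ubiquitin from serine or threonine. Boil half the eluate to see whether heat matters for your kinase.

4. Your antibody may favour unmodified kinase, or the modified fraction may be tiny. Pull down ubiquitin from 1 to 2 mg of lysate with TUBE (tandem ubiquitin-binding) resin and blot for the kinase.

That last approach is also your best fallback. If a smear appears, confirm it by treating half the washed beads with USP2 in inhibitor-free buffer, which should collapse it.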